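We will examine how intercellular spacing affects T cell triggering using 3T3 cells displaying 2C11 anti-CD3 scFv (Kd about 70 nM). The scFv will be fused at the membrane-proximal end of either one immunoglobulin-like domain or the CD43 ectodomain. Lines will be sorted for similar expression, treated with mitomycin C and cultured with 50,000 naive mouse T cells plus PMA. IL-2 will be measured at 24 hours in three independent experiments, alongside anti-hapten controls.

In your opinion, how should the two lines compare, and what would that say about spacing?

My starting expectation is that a short ligand holds the membranes roughly 15 nm apart, excluding CD45 and favoring triggering, while a ligand on top of CD43, roughly 45 nm long, lets CD45 back in. But when I sketch these constructs, I find the scFv at the membrane-proximal end of each domain. That puts it next to the 3T3 membrane in both lines, with the extra domain projecting beyond it. The bridge from membrane through scFv to CD3 is therefore about the same length in both.

Could the fusion impair binding? I doubt misfolding would dominate, since scFvs generally fold as independent modules. Accessibility worries me much more. A single immunoglobulin-like domain adds only about 4 nm, but CD43 is a long, negatively charged mucin that would have to bend aside for the T cell to reach the scFv beneath it. That could substantially reduce engagement. Sorting for equal expression and including anti-hapten controls would not reveal this, and even soluble CD3 might reach a site that a cell cannot.

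As described, I expect the short construct to induce IL-2 and the CD43 construct probably to induce less, but I could not attribute that difference to the spacing of engaged receptors, because obstruction would explain it equally well. I would place the scFv at the membrane-distal end, in the order scFv, spacer, transmembrane anchor, and confirm comparable CD3 binding and conjugate formation. If that is what you intended, I expect strong IL-2 with the short tether and much less with CD43, supporting a need for close contact with this ligand.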